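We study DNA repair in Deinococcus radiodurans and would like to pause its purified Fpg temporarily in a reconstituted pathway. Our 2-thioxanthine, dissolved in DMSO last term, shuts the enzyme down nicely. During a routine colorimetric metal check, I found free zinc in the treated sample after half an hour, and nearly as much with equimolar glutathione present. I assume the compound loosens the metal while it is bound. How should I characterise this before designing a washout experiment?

Released zinc accumulates, so one late reading can look similar for quite different rates. Equimolar glutathione may only halve the speed of cysteine oxidation, and your result therefore cannot exclude it. The likely oxidant is the disulfide that 2-thioxanthine forms in DMSO. Expect pure thione to be inactive at 400 µM.

1. Most importantly, look for disulfide in your stock by LC-MS, and carry fresh, reduced, DMSO-free compound through every test.
2. Set up 200 µl wells with 5 µM Fpg and 100 µM 4-(2-pyridylazo)resorcinol in 25 mM HEPES/KOH pH 7.5, 70 mM KCl, 5% glycerol and 8% final DMSO. Omit EDTA.
3. Add compound from inhibitory levels up to 10 mM, if soluble. Include solvent alone, compound without enzyme, the oxygen analogue xanthine, and a known zinc ejector.
4. Monitor 500 nm for an hour at room temperature. Calibrate using zinc sulfate with and without compound.
5. Fit zinc per enzyme to A(1 − exp(−kt)). One finger should give A near one.
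6. Compare k without reductant, with equimolar glutathione and with fivefold TCEP over compound. Expect better protection from TCEP, although matched evidence is lacking.
7. Repeat after 20 minutes with 7.5 µM duplex carrying an uncleavable abasic analogue. Bound DNA may even hasten release.
8. Obtain non-reducing protein mass spectra, because chelation and unfolding also liberate zinc, and TCEP protection alone does not prove cysteine oxidation. An internal disulfide removes 2 Da, and a mixed one adds the thione's mass less 2 Da.
9. Check that activity and zinc disappear together under identical conditions, with xanthine inactive. Existing release data cover only a few enzymes at high doses.

Progressive release with flat negative controls supports oxidation, though binding could precede it, and washout would then be unlikely to work. No release at inhibitory doses, with a working positive control, argues against finger oxidation but says nothing about other cysteines. Call the inhibition non-covalent only if dilution also restores activity and the mass is unchanged.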